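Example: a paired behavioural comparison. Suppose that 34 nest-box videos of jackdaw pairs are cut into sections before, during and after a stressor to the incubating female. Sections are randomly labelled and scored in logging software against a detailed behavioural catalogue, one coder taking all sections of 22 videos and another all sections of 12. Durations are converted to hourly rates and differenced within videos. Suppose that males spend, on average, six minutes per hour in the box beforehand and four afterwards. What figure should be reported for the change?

Let's put the two rates side by side. We have six minutes per hour beforehand and four afterwards, or 10% and about 6.7% of the time. Both are far below the sixty-minute ceiling, and converting to hourly rates accounts for unequal section lengths. Logging errors of roughly a second per entry or exit, over a handful of visits an hour, are tiny beside a 120-second difference.

Could having two coders distort the change? Suppose one consistently scores an extra half minute per hour. Because that person scores every section of a given video, we add it to both periods and it cancels on subtraction. A proportional bias would survive, but even if the second coder overscored by 10%, we would shift the mean change by only about 12/34 × 0.1 × 2, or 0.07 minutes per hour. Random labelling also makes it unlikely that either coder treats the periods differently.

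With the same 34 videos in both periods, the mean of the differences equals the difference of the means. We report a change of −2 minutes per hour in male time in the box, a one-third fall from baseline, with its confidence interval calculated from the paired differences.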